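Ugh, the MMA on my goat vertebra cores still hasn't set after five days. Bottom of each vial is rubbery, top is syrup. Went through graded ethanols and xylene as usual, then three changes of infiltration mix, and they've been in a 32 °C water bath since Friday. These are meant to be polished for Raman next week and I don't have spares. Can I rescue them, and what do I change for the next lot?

Yes, they're very probably rescuable. Syrup above rubber suggests oxygen inhibition, with weak initiation next likeliest, since 32 °C is marginal for benzoyl peroxide alone. Leftover xylene or bath water getting in could also contribute.

Today, pour off the syrup, fill nearly to the top with fresh catalysed mix, flush with nitrogen if available, and seal tightly. A typical mix is 80 mL MMA, 20 mL dibutyl phthalate and 2 to 3 g benzoyl peroxide (dry weight, and never dried with heat). Use a 37 °C bath with water above the resin level to carry heat away, and include a vial of mix alone.

Give them two or three days. If the blank stays liquid, replace your reagents. If it sets but the cores stay rubbery, dissolve the soft resin in several changes of MMA, reinfiltrate and embed again, which will cost a week or two. Once they're hard, a day at 50 to 60 °C finishes the cure, unless you need enzyme or antibody staining.

Next time, use fresh peroxide, minimal headspace and prepolymerised bases, remove the inhibitor over basic alumina, infiltrate under gentle vacuum, and test the batch first.

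Before Raman, check resin beside the bone for a band near 1640 cm⁻¹. That's residual monomer, which overlaps amide I and would falsely lower your mineral-to-matrix ratio.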